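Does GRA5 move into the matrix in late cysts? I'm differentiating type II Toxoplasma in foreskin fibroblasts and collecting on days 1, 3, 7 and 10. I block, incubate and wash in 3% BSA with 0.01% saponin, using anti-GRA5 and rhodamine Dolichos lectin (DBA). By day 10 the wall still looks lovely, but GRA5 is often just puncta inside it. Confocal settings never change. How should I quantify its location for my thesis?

What stands out is that saponin is present in your block, incubations and washes. Detergent sensitivity changes during maturation, so a buffer that spares young cysts can strip the GRA5 rim from something like half of the oldest. Check that before quantifying, using three coverslips per age.

1. Fix them all for 10 minutes in 4% paraformaldehyde, then quench in 0.1 M glycine.
2. Give coverslip A a single 10-minute pulse of 0.01% saponin. Wash it away and keep detergent out of the block, antibodies, lectin and washes. Base your membrane localization on this one.
3. Block B with 0.01% saponin for 30 minutes at room temperature and keep saponin in throughout. This shows the wall on days 2 and 3, when A will lack DBA signal.
4. Handle C like B, substituting 0.2% Triton X-100. It reveals the day-1 wall and controls for extraction, but weakens even young GRA5 rims.
5. Locate cysts in transmitted light and confirm with a bradyzoite marker. Searching by DBA would miss young cysts on A.
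6. For every age and treatment, calculate cysts with peripheral GRA5 divided by cysts imaged.
7. Wherever DBA shows, mask the widest plane and measure concentric one-pixel layers. Subtract background and normalize each channel to its own maximum. A peak at or just outside the DBA peak suggests wall or membrane, which confocal imaging cannot cleanly distinguish.

If mature rims are present on A but missing on B, extraction is the likely explanation. Your puncta may be displaced or newly accessible protein, so a dark center on A doesn't prove the matrix is empty. None of these treatments reliably exposes granules inside bradyzoites.

This rests on limited work with one strain in fibroblasts, leaving longer fixation and brain cysts untested. Pilot any additional protein at both age extremes, since some, including GRA7, tolerate continuous saponin.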